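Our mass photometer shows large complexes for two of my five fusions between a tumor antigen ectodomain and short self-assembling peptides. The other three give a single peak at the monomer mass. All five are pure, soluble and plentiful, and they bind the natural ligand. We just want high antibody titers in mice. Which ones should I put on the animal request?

Mass photometry counts molecules at nanomolar concentrations, where weak oligomers fall apart. A fusion that reads as a monomer there may still be substantially more immunogenic than unfused antigen, so request groups for all five. If places are limited, mix peptide types and include apparent monomers. Reproducibly slower dissociation from immobilized ligand, or greater lymph node retention at 72 hours, can favor a candidate, but both are unvalidated hints and should exclude nothing. Decide by immunizing against an unfused control with matching domain boundaries, dose and adjuvant.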